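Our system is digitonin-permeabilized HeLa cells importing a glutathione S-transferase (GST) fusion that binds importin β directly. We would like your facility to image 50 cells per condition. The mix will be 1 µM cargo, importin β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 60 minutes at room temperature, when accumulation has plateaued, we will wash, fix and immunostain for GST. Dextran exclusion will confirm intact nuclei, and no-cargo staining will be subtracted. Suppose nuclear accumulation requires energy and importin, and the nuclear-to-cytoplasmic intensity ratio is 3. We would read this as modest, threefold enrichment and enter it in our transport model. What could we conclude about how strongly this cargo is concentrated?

Dependence on energy and importin, with dextran excluded, would point to real transport into intact nuclei. For the model, though, we need nuclear concentration relative to the free concentration outside, so let's see whether the two intensities supply that.

Could the cargo run out? Say there are 100,000 nuclei of about a picolitre each under 50 µL of mix. That's 0.1 µL of nuclei, so threefold enrichment uses under 1% of the cargo, and even thirtyfold uses only 6%. The outside concentration should stay near 1 µM.

But where is that outside pool when we image? Digitonin has made the cytoplasmic space continuous with the bath, and a protein diffuses across a cell in seconds to tens of seconds. The wash therefore removes the free cargo, while nuclear cargo should escape much more slowly. What remains in the cytoplasm is mostly cargo stuck to membranes and cytoskeleton, which has no known relation to 1 µM. Subtracting no-cargo staining can't restore the missing pool.

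If that residue is equivalent to 0.1 µM, a ratio of 3 means 0.3 µM in the nucleus. If binding retains 10 µM, it means 30 µM. So the ratio isn't even a safe lower bound, and unequal antibody access could distort it further. Reaching a plateau or imaging more cells doesn't fix the denominator.

We could conclude that accumulation requires energy and importin, but its strength would be unknown, and the 3 shouldn't enter the model. Let's instead use fluorescently labelled cargo and take confocal sections at the plateau, unwashed and unfixed, dividing nuclear intensity by that of the surrounding mix. We should keep both signals within the detector's linear range and enter the result as total nuclear enrichment, since it includes any bound cargo.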